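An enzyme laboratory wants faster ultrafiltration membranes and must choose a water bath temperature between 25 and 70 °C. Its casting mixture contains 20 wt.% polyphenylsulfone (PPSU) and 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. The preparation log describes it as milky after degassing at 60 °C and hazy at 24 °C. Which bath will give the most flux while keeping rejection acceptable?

A bath comparison requires uniform starting films, so first derive the mixture's state.

Let c be the F127 content and L(T) its miscibility limit at temperature T. Two phases are favoured when c > L(T). At 20 wt.% PPSU, L(25 °C) is about 10 wt.%, so c = 13 explains the haze. Because L falls as T rises, heating increases c − L. No warm hold up to the solvent's boiling point can clear it, and casting now would confuse bath effects with uneven composition.

Cooling moves the mixture towards miscibility. Since separation resumes slowly, the mixed state can survive a return to room temperature.

It follows that you should finish all heating, chill the sealed flask to about −16 °C, and let it return unheated to 20–25 °C. Try overnight, checking aliquots because the necessary hold is unknown. Once it is clear and smooth, cast promptly with room-temperature tools.

Now compare baths at 25, 50 and 70 °C. Expect warmer water generally to raise flux, at best nearly doubling it, while costing roughly five to ten points of rejection for 40 kDa polyvinylpyrrolidone. Evidence is limited, so measure retention of your enzyme and choose the fastest membrane that meets your requirement.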